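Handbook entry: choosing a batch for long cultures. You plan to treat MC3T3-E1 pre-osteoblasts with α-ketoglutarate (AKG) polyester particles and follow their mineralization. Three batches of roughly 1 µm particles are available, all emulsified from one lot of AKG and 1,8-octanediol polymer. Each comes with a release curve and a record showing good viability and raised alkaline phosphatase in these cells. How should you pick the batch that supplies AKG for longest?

1. Read the polymer label. Ranking by release can mislead when the diol varies, because 1,10-decanediol particles can lower alkaline phosphatase while octanediol particles raise it. These batches share octanediol and are already tolerated and active, so no diol comparison is needed.
2. Overlay release curves obtained in the same buffer at the same temperature, since both affect hydrolysis.
3. Express release as a fraction of total AKG, so that sample mass doesn't distort the ranking.
4. Use the batch whose release best spans your culture period.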